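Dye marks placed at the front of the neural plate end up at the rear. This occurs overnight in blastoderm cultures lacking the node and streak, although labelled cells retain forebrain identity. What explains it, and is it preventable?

Most likely the tissue has moved, carrying its identity with it. Removing the node and streak splits the neural plate. If the wound stays open, the halves fold separately, collide at the front and push backwards into the gap.

Mark front and rear in different colours and photograph hourly.

- If the marks double back into the wound, press the cut edges together in fresh explants and confine them closely, burning spots all round in the vitelline membrane with a soldering iron at about 250°C. Should that fail, trim the outer area opaca or culture directly on agar-albumen to limit spreading.
- If the front rolls over or under, draw off excess fluid and flatten the edge before incubation.
- If the whole explant turns, keep it drier and add a carbon reference mark.

It should be largely preventable, though the axis will stay short. Staining for Otx2 and Krox20 will show whether regional order survives along the displaced tissue.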